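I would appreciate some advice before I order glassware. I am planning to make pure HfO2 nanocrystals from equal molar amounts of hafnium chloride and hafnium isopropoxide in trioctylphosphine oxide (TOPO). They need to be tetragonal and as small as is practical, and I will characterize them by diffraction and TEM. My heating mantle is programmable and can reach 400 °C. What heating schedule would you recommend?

Run the whole warm-up with nothing but degassed TOPO in the flask, and take it to 390 °C under argon. For 10 g of solvent, have 2 mmol of each precursor mixed dry in a sealed transfer vessel. Empty it into the vigorously stirred liquid in one go, using an argon counterflow, a hood and a shield. Addition at 340 °C also gives tetragonal particles, but yours will be slightly smaller at 390 °C. Heating the reagents slowly with the solvent gives monoclinic rods even if you stop at 340 °C, most likely because they start forming along the way.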